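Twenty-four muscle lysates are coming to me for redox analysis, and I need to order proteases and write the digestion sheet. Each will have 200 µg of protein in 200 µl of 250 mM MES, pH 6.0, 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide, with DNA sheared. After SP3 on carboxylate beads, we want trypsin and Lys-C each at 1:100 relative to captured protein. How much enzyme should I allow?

The dose depends on an intermediate amount that I won't have measured. If I estimate it from the starting material's properties, I assume that they survive the treatment, and treatments that unfold molecules and replace their solvent often break that assumption.

I could easily talk myself into 30% capture, given negative beads, negative SDS-coated protein and a pH below the customary range. But repulsion probably counts for little when ethanol is aggregating denatured protein in a concentrated buffer. Dosing for 60 µg when about 180 µg is present would give a third of the intended enzyme, and I might blame any extra missed cleavages on the samples.

The right starting figure is 90% or better. SP3 achieves that from this buffer even with albumin, for all its native solubility, and N-ethylmaleimide at this level does not appreciably reduce peptide yield. So I need about 2 µg of each enzyme per tube, or 48 µg of each plus spare, delivered in 50 mM HEPES, pH 7.7. I will confirm capture with a gel of one supernatant. The sheet will call for 40 µl of beads at 50 µg/µl added to the unadjusted pH 6.0 lysate, then 400 µl of absolute ethanol and two 80% ethanol washes.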